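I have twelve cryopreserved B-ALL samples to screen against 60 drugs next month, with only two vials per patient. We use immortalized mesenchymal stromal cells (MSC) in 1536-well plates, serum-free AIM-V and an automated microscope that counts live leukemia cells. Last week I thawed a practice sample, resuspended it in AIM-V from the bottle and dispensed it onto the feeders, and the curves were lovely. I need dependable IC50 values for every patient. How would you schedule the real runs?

Build MSC-conditioned medium into every run. Leukemia cells in fresh medium sometimes make the feeder layer detach and clump, which corrupts counts and IC50 values. Your clean pilot does not exclude this, since even vials from one patient can behave differently.

1. Six days before thawing, start separate MSC dishes in growth medium.
2. Three days before, at about 70% confluence, rinse them with PBS and switch to AIM-V.
3. One day before, plate 900 washed MSC per well in 4 µL of fresh AIM-V.
4. On thawing day, spin the dish medium to remove loose MSC. Use it at once, undiluted, to suspend the blasts at 2.5 million per mL.
5. Without removing anything, gently add 2 µL per well, giving 5,000 blasts and one third conditioned medium.
6. Dose 24 hours later and image 72 hours after that.

Look for holes and clumps before dosing and at readout, and repeat strongly affected screens. Drug responses appear unchanged, but the evidence is modest, so compare both media on a few spare samples.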